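A microscopist whose label binds receptors from outside the cell would naturally take brightness to mean surface abundance. In living worms, though, a fluorescent antibody fragment accompanies its receptor inward, and this internal store probably supplies much of the light. More generally, a label's selectivity governs only where it first binds.

**Exercise**

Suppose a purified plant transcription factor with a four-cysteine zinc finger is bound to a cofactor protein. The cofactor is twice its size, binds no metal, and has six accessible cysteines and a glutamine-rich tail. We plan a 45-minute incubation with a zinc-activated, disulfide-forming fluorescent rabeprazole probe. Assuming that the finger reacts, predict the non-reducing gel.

**Solution**

The initial reaction is selective, but the attachment can be exchanged long before anyone looks. Signal may then accumulate where no initial reaction occurred. The finger is the entry point, like the cell surface, and the cofactor's thiols offer a second store, reached here by disulfide exchange. Suspect a weakened finger band and a fluorescent cofactor, which could be misreported as a direct target.

To test this, block transfer with N-ethylmaleimide (NEM) and label briefly. NEM alkylates free thiols, whereas zinc ligands can largely resist it and still capture probe. Protection of this particular finger is unknown, so pretreat for ten minutes with 0, 1, 10 or 50 mM. With NEM still present, add 1 µM probe for 2.5 minutes, then non-reducing sample buffer. Transferred signal should decline. Choose the lowest dose that suppresses it while leaving a sharp finger band.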